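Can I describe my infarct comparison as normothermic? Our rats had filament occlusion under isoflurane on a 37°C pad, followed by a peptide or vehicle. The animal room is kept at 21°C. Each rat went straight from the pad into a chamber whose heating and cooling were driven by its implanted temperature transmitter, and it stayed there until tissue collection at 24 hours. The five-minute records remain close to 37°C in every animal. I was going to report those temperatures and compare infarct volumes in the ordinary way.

A hasty answer would see isoflurane and a 21°C room and wrongly declare your rats hypothermic. That problem arises when animals leave the surgical pad for unwarmed cages. Their thermoregulation can still be impaired after they wake, so even controls can sink to around 34.5°C in about 45 minutes. Neither quick anesthetic clearance nor a presumed stroke fever rules it out.

Your rats, though, went directly into chambers controlled by their own core temperature. They never had an unwarmed recovery, and your records cover both the early period when a trough would appear and the remaining hours until collection. The temperature of the surrounding room does not change that.

So yes, call the comparison normothermic and analyze it as planned. Describe the chamber control in your methods, give each group's mean temperature and range, and report the difference in infarct volume with a confidence interval, using one value per rat. You do not need a cooling correction or a repeat experiment with extra warming.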